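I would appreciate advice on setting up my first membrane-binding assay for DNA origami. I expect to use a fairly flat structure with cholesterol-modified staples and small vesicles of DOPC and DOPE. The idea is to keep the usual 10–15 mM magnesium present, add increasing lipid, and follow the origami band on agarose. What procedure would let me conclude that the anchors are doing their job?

Begin by finding out whether your origami binds when it has no anchors. Largely single-layer structures can adsorb to small 7:3 DOPC/DOPE vesicles in gels with 10 mM MgCl₂, giving a shift that looks like successful anchoring. The ion is thought to link DNA to lipid headgroups. Experience varies among labs, and the effect has been judged from gel images without being quantified, so let your own control decide.

Fold cholesterol-bearing and cholesterol-free versions with magnesium as normal. Leave part of each in that buffer, and transfer the remainder into 50 mM HEPES, 500 mM NaCl, pH 7.6, using a 100 kDa centrifugal filter. Make a vesicle preparation in each buffer.

Then inspect the transferred origami. It can remain folded in high sodium, but confirm that yours does by atomic force microscopy. Require a single crisp band in a lane without lipid as well, because preparing the mica can restore divalent ions.

Now run two gels, each carrying the cholesterol-free version with no lipid and with the most lipid you intend to use. The first follows your usual magnesium recipe exactly, since additional NaCl might disguise adsorption. The second takes the HEPES samples on 1.5% agarose, with magnesium-free 0.5× TAE in both gel and tank, at 65 V for 1.5 hours in an ice-water bath. Leave magnesium out of everything on this side, as it is unknown whether sodium would suffice with magnesium still present.

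No control shift on the first gel means you can use your usual buffer. A shift on both means you should track down some other cause. A shift on the first alone means you should switch to the magnesium-free assay, provided the fold holds. There, raise lipid to about 0.5 mM, and conclude that the anchors work if only the cholesterol-bearing origami moves steadily up the gel.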